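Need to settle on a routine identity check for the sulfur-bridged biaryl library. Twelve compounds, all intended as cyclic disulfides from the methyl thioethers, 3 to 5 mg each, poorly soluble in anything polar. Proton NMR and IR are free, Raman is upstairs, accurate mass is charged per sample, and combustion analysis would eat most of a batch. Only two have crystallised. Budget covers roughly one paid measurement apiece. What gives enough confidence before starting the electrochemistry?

I'd use proton NMR and Raman on all twelve, and spend the paid measurement on accurate mass. Skip combustion analysis. Check the sulfur count first, because demethylating a 2,2′-bis(methylthio)biaryl with hot thiolate can, depending on substrate and conditions, expel one sulfur and give the dibenzothiophene.

1. Run NMR in CDCl3 or CD2Cl2 and recover the sample. Look for clean aromatics, loss of the SMe singlet near 2.4 ppm, and no SH. A dibenzothiophene also passes those checks, so suspect it if the protons ortho to the biaryl bond are strongly deshielded, typically above 8 ppm.
2. Record Raman on the solid at low power, looking for a disulfide stretch around 500 cm⁻¹ that the precursor lacks. Try 785 nm if it fluoresces. IR adds little because the relevant bands are weak.
3. Request gentle APCI or APPI, since these compounds will electrospray poorly and EI can strip sulfur from a real disulfide. The disulfide is two hydrogens lighter than the dithiol and 31.972 heavier than the dibenzothiophene. Ask for the full spectrum beyond twice the expected mass, to catch dimers and oxygen adducts.

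The remaining ambiguity is a cyclic dimer or oligomer, which also shows a disulfide stretch and can fragment to the monomer mass. DOSY against the thioether precursor is a useful check, as the monomer should diffuse at a similar rate. If affordable, substitute an X-ray structure for the mass measurement on one crystalline compound to anchor the series.

Agreement among those three methods, plus a single TLC spot, is enough to start. Remove any residual iodine or iodide if you used it for ring closure, since both are electroactive and invisible by proton NMR.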